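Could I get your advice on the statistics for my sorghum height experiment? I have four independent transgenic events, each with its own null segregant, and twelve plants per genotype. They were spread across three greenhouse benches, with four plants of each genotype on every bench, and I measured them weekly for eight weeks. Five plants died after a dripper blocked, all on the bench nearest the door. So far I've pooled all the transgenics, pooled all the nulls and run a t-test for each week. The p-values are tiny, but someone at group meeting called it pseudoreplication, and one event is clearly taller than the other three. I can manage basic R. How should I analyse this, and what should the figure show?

Your colleague is right: for a claim about the transgene, your replicates are the four events. Use final height as the primary outcome, and compare each event with its own null.

With one row per plant and the predictors as factors, fit `m <- lm(height ~ bench + event * status, data = d)`, where status is transgenic or null. Then load emmeans and run `confint(pairs(emmeans(m, ~ status | event)))` for each event's difference and confidence interval. For the overall claim, run a one-sample t-test on those four differences. With three degrees of freedom, expect a much larger p-value.

Keep the tall event, but also report the result without it. If its null is tall too, suspect background variation. Otherwise, check expression and copy number, and consider an insertion effect.

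Treat the five deaths as missing and report them. Check that dropping the door bench doesn't change the conclusion, since survivors may have been stressed. Skip the weekly tests. If growth rate matters, calculate a slope per plant over the roughly linear period and analyse it the same way.

For the figure, show individual final heights with each event beside its null, then the four differences with 95% intervals. Add mean growth curves in one small panel per event.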